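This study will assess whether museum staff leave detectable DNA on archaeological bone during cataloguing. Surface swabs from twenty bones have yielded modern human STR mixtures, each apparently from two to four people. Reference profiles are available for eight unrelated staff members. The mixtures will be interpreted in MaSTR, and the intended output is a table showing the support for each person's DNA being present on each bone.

A table built from the "sub-source" Simple LR could implicate staff who left no DNA. That statistic disregards contributor position and tends to exceed 1 for non-contributors when the model includes a surplus person.

We will tabulate the Overall LR ("sub-sub-source"), verifying that our version calculates a whole-profile LR for each position and takes their mean. Every plausible contributor number will be run, and conflicting conclusions flagged. Because evidence on the inflation is limited, we will first check both statistics for non-contributors against known mixtures deliberately overcounted by one.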